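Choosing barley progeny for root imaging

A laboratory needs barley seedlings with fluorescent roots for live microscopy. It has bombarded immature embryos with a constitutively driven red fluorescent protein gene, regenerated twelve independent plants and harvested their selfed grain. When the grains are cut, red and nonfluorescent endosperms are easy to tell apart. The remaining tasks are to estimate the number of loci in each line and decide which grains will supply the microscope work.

Sorting on endosperm alone assumes that tissues which inherit the same inserts also express them alike. In bombarded wheat, this assumption overestimates expressing seedlings by around a tenth, and in occasional events every seedling is dark. Neither a constitutive promoter nor a 3:1 endosperm ratio guarantees agreement. The evidence is limited to one wheat cultivar and construct, and the cause is unproven, so the rate in barley must be established line by line.

First, pair the observations, since everything else depends on this. Cut numbered grains from every line, including nonfluorescent grains. Score the endosperm, germinate the embryo half for a few days and examine its roots.

Second, assign each grain to a class: both tissues red (a), endosperm alone (b), seedling alone (c) or neither (d).

Third, forecast the yield from N red endosperms as N × a/(a+b). If n red endosperms all give red seedlings, the 95% upper limit on the failure rate is about 3/n. Thirty perfect matches would therefore still allow a failure rate of 10%.

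Fourth, test each tissue separately against 1:1, 3:1 and 15:1. Sum (observed − expected)²/expected over the positive and negative classes, and reject a ratio when this chi-square exceeds 3.84. It is possible that none will fit. Even identical ratios can conceal mismatches in individual grains.

Fifth, read the ratios as counts of expressing loci, with 3:1 suggesting one and 15:1 suggesting two unlinked loci. A line with several Southern bands can still give 3:1, so the ratio does not demonstrate a simple insert.

Finally, select plants for imaging by root fluorescence. Run PCR on dark seedlings to separate silent carriers from noncarriers, and examine expression again in the following generation. Maintain several independent lines throughout, since no quantity of grain will compensate for a line that expresses only in endosperm.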